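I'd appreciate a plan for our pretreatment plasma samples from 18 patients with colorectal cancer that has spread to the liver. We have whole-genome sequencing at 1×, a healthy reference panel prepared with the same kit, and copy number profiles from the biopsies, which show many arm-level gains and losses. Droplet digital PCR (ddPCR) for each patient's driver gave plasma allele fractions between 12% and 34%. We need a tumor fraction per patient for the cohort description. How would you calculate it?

A standard ichorCNA analysis will do. Extra calibration matters when ddPCR finds little or none of the mutation. In that range, a negative can conceal real tumor signal, and ichorCNA may either level off near 5% or drop to zero. Your lowest allele fraction is 12%, which suggests a tumor fraction around 24%. You have no negatives to explain and nothing near such a floor.

1. Confirm sample identities and check mapping quality, duplication and coverage for each library.

2. Count reads in 1 Mb bins, using the same genome build and filters as your reference panel.

3. Run ichorCNA with GC and mappability correction, your panel and the ordinary range of starting values for normal fraction and ploidy. Low-purity initialization is unnecessary.

4. Inspect each genome-wide plot. The main segments should sit close to the fitted copy number levels, and the large gains and losses should broadly resemble those in the biopsy. Where two solutions fit similarly, use the tissue profile to help choose the ploidy, and record your choice.

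5. Compare each estimate with twice the ddPCR allele fraction, which gives about 24% to 68% across your cohort. This is a rough check that assumes a heterozygous mutation at a diploid locus in every tumor cell. If a sample disagrees markedly, look for amplification or loss of an allele at the driver, then revisit the ploidy solution.

6. Report the ichorCNA tumor fraction, fitted ploidy and ddPCR allele fraction for each patient, with the median and range for the cohort.

You can use these estimates as they stand once the fits pass review. Collecting low-burden controls or training a fragment length model would add work without changing this table.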